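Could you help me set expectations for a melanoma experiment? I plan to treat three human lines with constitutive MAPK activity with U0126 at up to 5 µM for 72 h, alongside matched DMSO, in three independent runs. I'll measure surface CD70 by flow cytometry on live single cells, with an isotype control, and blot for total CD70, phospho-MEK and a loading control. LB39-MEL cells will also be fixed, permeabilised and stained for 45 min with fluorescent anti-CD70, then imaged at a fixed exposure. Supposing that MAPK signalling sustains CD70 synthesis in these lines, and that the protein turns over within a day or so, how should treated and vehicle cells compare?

U0126 inhibits MEK1/2, cutting ERK activation. If that pathway sustains CD70 synthesis, existing protein will decay without being fully replaced. With a half-life of about a day, 72 h would leave roughly an eighth after complete shutdown, and more after partial inhibition.

Could another target of U0126 be responsible? Off-target activity is more of a concern at higher doses, and 5 µM is a modest concentration for inhibiting MEK in cells. A side effect would have to boost CD70 strongly to cancel the predicted fall, and there is no particular reason to expect that.

Treated cells should therefore show a dose-dependent drop in surface CD70 in all three lines, a weaker total CD70 band relative to the loading control, and dimmer LB39-MEL staining at fixed exposure. The size of the fall may vary by line. Phospho-MEK may persist or rise as ERK feedback is relieved, so use phospho-ERK to confirm inhibition. At the top dose, expect CD70 to be clearly below DMSO levels, though probably still detectable.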